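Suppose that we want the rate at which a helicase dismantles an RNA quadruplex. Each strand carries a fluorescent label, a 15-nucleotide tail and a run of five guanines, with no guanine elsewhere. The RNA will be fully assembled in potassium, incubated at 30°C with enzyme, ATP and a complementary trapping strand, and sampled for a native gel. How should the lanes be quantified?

The trap reports a product without recording its origin. Whenever two starting materials give one product, crediting it all to either exaggerates that reaction. Many G-rich RNAs present this difficulty: they form quadruplexes both within and between strands, and the intermolecular form can supply all the duplex while the intramolecular form stays folded.

That requires a strand capable of both structures. Ours has just one short guanine run, so it cannot fold into a quadruplex alone. New duplex must come from the intermolecular assembly, which is what we set out to study.

The ordinary calculation therefore serves. In each lane, divide the duplex signal by the sum of duplex and quadruplex. Plot this fraction against time beside the usual trap-only control, and fit the rise to obtain an apparent rate.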